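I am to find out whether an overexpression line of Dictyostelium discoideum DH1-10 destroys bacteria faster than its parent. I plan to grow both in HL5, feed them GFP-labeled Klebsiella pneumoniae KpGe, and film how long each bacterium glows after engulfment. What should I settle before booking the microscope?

I need my parent's speed first, because a baseline of a few minutes, as expected of sparse cultures, could hide an acceleration. DH1-10 grown to 2–5 × 10⁶ cells/mL extinguishes KpGe with a half-life near 15 minutes, probably because of the dense growth. I'll time about 30 bacteria each in parent cultures at 7 × 10⁵ and 3 × 10⁶/mL, count uptake, and repeat once. If sparse cells are slow, I'll keep them. If only dense cells are slow and they feed well, I'll use those. Otherwise I'll try filming sparse cells more frequently. Both lines will be harvested at one density.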